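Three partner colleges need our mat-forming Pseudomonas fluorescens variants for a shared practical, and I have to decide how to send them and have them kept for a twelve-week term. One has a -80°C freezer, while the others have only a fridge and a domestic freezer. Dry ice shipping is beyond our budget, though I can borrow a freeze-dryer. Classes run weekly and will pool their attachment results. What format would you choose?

I'd send all three colleges freeze-dried vials to refrigerate, opening a fresh one per variant each week. Everyone then starts alike, without the subculturing that quickly changes mat formers.

- Dry one batch per variant, plus the ancestor, in 10% skim milk with 5% trehalose or sucrose. Allow 15 vials per strain per college.
- Seal under vacuum if possible, and post at ambient temperature with desiccant.
- Before shipping, check viability, colony shape and mat formation from vials left a week at room temperature.
- Have everyone rehydrate and streak on King's B, grow for two days at 25 to 28°C, and inoculate from several typical colonies.
- Wrinkly variants can turn partly smooth within one overnight culture and assay, probably because mutants making less matrix grow faster. Have classes plate both inoculum and attached cells, and compare smooth fractions before pooling results.

If drying fails, keep glycerol stocks at the -80°C college and post everyone fresh stabs every three weeks. Avoid the domestic freezers, where survival is unreliable.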